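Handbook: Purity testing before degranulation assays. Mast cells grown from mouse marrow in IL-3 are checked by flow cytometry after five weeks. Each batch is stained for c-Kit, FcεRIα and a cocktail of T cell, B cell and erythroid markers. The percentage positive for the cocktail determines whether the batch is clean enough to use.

Gating on a fluorescence-minus-one control is customary, but it can fail good batches. Mast cells bind the cocktail nonspecifically and look dimly positive, which a cocktail-free tube cannot reveal.

1. Prepare the entire panel with cocktail antibodies replaced by controls of identical isotype, fluorochrome and concentration, to expose this background.
2. Treat samples and controls with heparin during Fc blocking, to suppress the binding.
3. Count contaminants only above the isotype tube's dim population, so mast cells remain negative.
4. Confirm that fresh marrow positives remain detectable, because these settings need local validation.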